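About ten minutes is enough for Medicago roots to destroy half of an applied dose of the chitin fragment CO8. Their enzymes cut it into weaker signals, so a test of sensitivity uses less intact material than the label on the tube suggests.

Blood dried on cards changes more slowly. Its NAD+, a metabolite, declines over days, while water extracts of the cards can gain NAD+ even when frozen, probably because enzymes remain active. On either timescale, what is measured has drifted from what was prepared, because nothing halted the reactions.

**Exercise**

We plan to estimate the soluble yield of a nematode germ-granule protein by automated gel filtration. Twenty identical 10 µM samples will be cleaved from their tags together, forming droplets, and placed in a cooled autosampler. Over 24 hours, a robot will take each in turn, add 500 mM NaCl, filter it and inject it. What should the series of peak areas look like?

**Solution**

The queue is the counterpart of the time on the roots or in storage, and readily dissolved protein is the form at risk. If the droplets mature, later samples will lose more on the filter, and the falling peaks could be blamed on the column. Cooling is no guarantee, and since such ageing is probably rearrangement, enzyme inactivation is not the remedy.

The peaks might also be small from the outset. Yeast Edc3 and Pat1 condensates form at submicromolar concentrations and withstand salt and glycerol at the first attempt. Arginine dissolves them, but the dose needed rises between one hour and one day. Neither behaviour can be assumed for the nematode protein.

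Before filling the rack, compare salt with 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at both ages, measuring soluble recovery. If arginine works, add the lowest adequate dose to every vial within the first hour, and to the running buffer. The first and last injections should then agree.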